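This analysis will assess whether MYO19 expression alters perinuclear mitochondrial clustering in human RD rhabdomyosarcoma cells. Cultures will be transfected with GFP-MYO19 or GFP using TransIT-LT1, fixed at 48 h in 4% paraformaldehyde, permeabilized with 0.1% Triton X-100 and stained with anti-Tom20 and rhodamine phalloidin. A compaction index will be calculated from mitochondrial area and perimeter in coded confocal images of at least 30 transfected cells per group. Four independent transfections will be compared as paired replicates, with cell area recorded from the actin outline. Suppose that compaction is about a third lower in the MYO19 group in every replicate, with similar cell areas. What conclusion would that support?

Let's line up the two groups and see what differs. Both receive the same transfection reagent, express GFP, and go through the same fixation and staining, so those effects should largely cancel within each pair. We outline mitochondria with Tom20 in both, so the different locations of the green signal do not define our masks. Similar cell areas also make altered spreading an unlikely explanation.

One thing that does not cancel is the attachment of GFP to the motor, since free GFP cannot control for that. Could the tag produce the result? MYO19 binds mitochondria through its C-terminal tail, and GFP at the N terminus is a conventional arrangement that myosins generally tolerate. A modest change in motor speed would alter the size of the effect. To mislead us about its direction, the tag would have to create a new activity or make the protein act against native MYO19. We have no sign of either, and dispersal fits an actin-based motor drawing mitochondria away from a central cluster.

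We should also ask whether area and perimeter could register a change in shape without a change in position. Fragmentation adds perimeter, for example. In a crowded perinuclear mass, though, neighbouring mitochondria merge into one outline whatever their individual shapes, and much of the extra perimeter appears when they separate. Loosening of the cluster is therefore the natural reading of a drop this large, and we can confirm the position from the images already collected.

A reduction of about a third in all four paired transfections would support the conclusion that GFP-MYO19 expression reduces mitochondrial compaction in RD cells, consistent with dispersal of the perinuclear cluster and independent of cell area. This describes the effect of added MYO19. Whether endogenous MYO19 is required for normal positioning, or whether the effect needs motor activity, would be a further experiment.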